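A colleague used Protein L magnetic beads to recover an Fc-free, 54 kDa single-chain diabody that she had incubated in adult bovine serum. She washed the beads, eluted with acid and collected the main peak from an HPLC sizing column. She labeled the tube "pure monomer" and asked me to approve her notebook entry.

The label is premature. Beads use the same ligand as columns, which can retain bovine IgG, albumin bound to product, and roughly 50 kDa kappa chains that sizing will barely separate from her diabody. This is documented for just one construct, so she should test her eluate by bovine IgG ELISA. If it is positive, she should mix the neutralized eluate with Protein G beads and save the supernatant, confirming that the Fc-free diabody remains there. After sizing, she should choose fractions using albumin blots and silver-stained gels, where reduction shifts kappa dimers to 25 kDa.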